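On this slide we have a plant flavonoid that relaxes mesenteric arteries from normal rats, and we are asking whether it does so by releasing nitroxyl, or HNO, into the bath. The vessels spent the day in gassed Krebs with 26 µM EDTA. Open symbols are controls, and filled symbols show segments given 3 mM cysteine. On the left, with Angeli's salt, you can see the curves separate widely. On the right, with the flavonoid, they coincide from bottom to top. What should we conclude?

We should conclude that extracellular HNO is unlikely to explain this relaxation. Had the bath lacked a chelator, I would stop you, because cysteine can then fail against even an authentic HNO donor. But these vessels were in EDTA, and the left panel shows the scavenger doing its job.

So take the overlap at face value. Subtract the pEC50 with cysteine from the control pEC50, calculate the change in maximum too, and put confidence intervals on both. Then report your negative finding next to that positive control.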